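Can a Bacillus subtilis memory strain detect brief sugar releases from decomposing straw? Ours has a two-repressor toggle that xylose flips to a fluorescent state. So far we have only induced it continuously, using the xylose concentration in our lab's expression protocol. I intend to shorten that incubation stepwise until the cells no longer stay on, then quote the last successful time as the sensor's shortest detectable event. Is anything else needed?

Yes, you need to vary xylose as well, because the shortest remembered event can depend strongly on its concentration. Your protocol dose may be ample over hours yet relieve repression too slowly for a short exposure. A fivefold increase can move a toggle from needing hours to needing roughly thirty minutes. The evidence is limited to coarse work in E. coli, so check your strain as follows.

1. Test 1, 2.5, 5 and 10 times your usual concentration for 15, 30 and 60 minutes each, plus an incubation that reliably works. Add the concentrations you expect around straw. Compare growth across doses, since concentrated sugar can stress cells.

2. Wash twice and grow without xylose for several generations. Do the same with a strain missing the feedback repressor. It should lose its signal, and if it doesn't, you may be seeing carryover or stable fluorescent protein.

3. Count individual cells above a cutoff drawn from an uninduced culture. Bulk brightness can mislead, because switched cells may be three or four times dimmer after a pulse than under continuous induction.

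4. Decide what fraction counts as detection, and read off the shortest exposure achieving it at each concentration. Widen the range until more xylose gives no improvement or hurts growth, then fill in around the transition. Don't expect every cell to switch.

5. Hold switched cells in straw-like conditions for as long as you would wait before sampling. A signal maintained in fresh broth may fade when growth slows.

Publish each duration alongside its concentration, switched fraction and time since washout. If you can test only one dose, say so and note that stronger pulses might be recorded much faster.

For your application, use the results at realistic straw concentrations. Rapid switching in concentrated xylose does not show that the strain will catch a brief, faint release.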